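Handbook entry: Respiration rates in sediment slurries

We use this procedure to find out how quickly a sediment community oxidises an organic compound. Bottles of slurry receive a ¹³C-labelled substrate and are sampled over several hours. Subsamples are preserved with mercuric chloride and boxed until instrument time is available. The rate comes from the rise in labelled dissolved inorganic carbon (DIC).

1. Withdraw 5 ml at each time point, including zero, replacing it with nitrogen (filtered air for oxic bottles) to maintain pressure.
2. **Immediately freeze 2 ml, unpoisoned, at −20 °C or colder.** Cells can survive heavy mercury doses and respire leftover label in storage, so you need an independent record.
3. Seal 3 ml in a nitrogen-flushed, gas-tight vial with at least 50 µl of saturated mercuric chloride (hazardous waste). No dose is proven universally sufficient, so test yours beforehand by comparing fresh and stored vials of fixed, label-spiked slurry water.
4. Measure labelled and unlabelled substrate in the frozen portions by gas chromatography–mass spectrometry. Match the standards' salinity, since salt affects the response.
5. Release CO₂ with 50 µl of 20% phosphoric acid, measure its isotopes, and calculate E = [DIC] × (sample ¹³C atom fraction − natural atom fraction).
6. **Exclude and report vials where E exceeds labelled substrate loss times labelled carbons per molecule, beyond combined measurement error.** The incubation cannot have supplied that much. Shortfalls are normal, so small failures can pass.
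7. Regress retained values against time, correcting for withdrawals, headspace and dilution. Divide by the substrate's labelled fraction to include native substrate.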